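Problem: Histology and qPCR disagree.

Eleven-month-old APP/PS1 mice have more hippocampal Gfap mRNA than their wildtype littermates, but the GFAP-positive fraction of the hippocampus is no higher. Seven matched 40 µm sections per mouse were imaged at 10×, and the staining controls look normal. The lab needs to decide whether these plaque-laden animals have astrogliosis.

Possible cause: Dense staining around plaques is being canceled by weaker staining elsewhere. A single hippocampal percentage can then match wildtype or even sink beneath it.

What to do:

1. Reopen the masks, making sure that all were made with one threshold.
2. Isolate the clusters, which is the essential step. In Analyze Particles, choose 1400–Infinity µm², circularity 0–1, and Show Masks. Do not apply watershed or fill holes. Verify on a few pilot images that most isolated astrocytes vanish, then freeze the settings.
3. Measure the original and filtered masks within the whole hippocampus, dentate gyrus, cornu ammonis, and stratum lacunosum-moleculare.
4. For each mask type, mouse, and region, calculate 100 × Σ mask area / Σ region area.
5. Compare genotypes on both outcomes, allowing for litter and multiple testing.

Interpretation: Elevated clustered coverage supports focal astrogliosis even when the total is flat. An amyloid co-stain is needed to tie it to plaques.

Verification: This pattern does not appear in every lab, so confirm that it survives modest changes in threshold and cutoff. Some wildtype signal is normal, but extensive retained networks mean the settings need revisiting.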